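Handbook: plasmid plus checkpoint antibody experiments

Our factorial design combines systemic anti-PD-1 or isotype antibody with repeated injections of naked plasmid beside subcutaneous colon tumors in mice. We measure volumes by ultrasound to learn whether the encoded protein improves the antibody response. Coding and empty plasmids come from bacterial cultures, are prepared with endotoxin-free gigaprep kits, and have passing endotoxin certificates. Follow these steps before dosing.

1. Schedule Triton X-114 extraction for both plasmids, using endotoxin-free reagents. Certified preparations may still hold bacterial stimulants that slow tumors or supply an unintended adjuvant.
2. Condition the detergent with ten volumes of TE, pH 8.0, for six hours at 4°C and then overnight at 37°C. Save the lower layer and repeat twice to equilibrate it.
3. Adjust DNA to 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2. Vortex in 0.03 volumes of detergent and ice for 15 minutes, because it dissolves when cold.
4. Incubate for ten minutes at 37°C, then spin for two at 400 × g. Use room temperature, since chilling merges the layers.
5. Take the upper layer, which holds the DNA, and extract it twice more.
6. Recover the plasmid with 0.7 volumes of isopropanol, rinse with cold 70% ethanol, and dissolve in TE before diluting in PBS.
7. Pilot PBS against empty vector before and after cleanup, matching batch, dose and supercoiling, because support for this precaution is narrow. Investigate CpG only for activity that remains.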